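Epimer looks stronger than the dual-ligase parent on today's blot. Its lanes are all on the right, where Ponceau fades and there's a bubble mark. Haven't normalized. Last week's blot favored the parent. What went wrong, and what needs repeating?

Uneven transfer is the likeliest explanation. Poor transfer on the right would weaken the epimer's target bands and mimic stronger degradation, so today's blot doesn't overturn last week's. Normalizing won't rescue it, because a bubble affects bands locally.

Underloading is the other candidate. A faint ladder on that side, or extra protein left there in the stained gel, points to transfer. If the same samples stay pale in Ponceau after changing position, repeat the BCA and adjust the loading.

Only the blot needs repeating for now, provided you have lysate left. Load about 20 µg per lane, alternate parent and epimer at matched doses, and put vehicle at both ends. Include last week's lysates if you kept them. Use fresh transfer buffer, roll out bubbles and replace flattened sponges. Check Ponceau before blocking, then quantify unsaturated bands against total protein. The two vehicle lanes should agree within roughly 20%.

If the parent wins, get three independent treatments for the final comparison. If the epimer still wins, treat fresh cells with new dilutions, check stock identity and concentration, and run a full dose response at an early time point. An epimer that disables only one ligase arm can still degrade through the other, and it could really look better at a dose where the parent is hooking, or if more of it accumulates in cells. So before calling the disabled arm idle, test the parent with that ligase knocked out or blocked.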